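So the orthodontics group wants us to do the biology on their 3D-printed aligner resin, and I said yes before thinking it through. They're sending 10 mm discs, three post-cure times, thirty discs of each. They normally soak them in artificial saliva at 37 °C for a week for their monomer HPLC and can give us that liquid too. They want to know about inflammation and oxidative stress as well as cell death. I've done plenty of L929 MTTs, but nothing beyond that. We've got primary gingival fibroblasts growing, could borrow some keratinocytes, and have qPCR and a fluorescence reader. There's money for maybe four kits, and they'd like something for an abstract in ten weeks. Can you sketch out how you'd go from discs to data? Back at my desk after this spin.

I'd test disc extracts on your gingival fibroblasts, broadly following ISO 10993-5 and 10993-12. Buy LDH, IL-6 ELISA, IL-8 ELISA and glutathione kits, plus resazurin and DCFH-DA as cheap standalone reagents.

1. In weeks 1 and 2, bank cells and agree on identical disc washing. Avoid UV and autoclaving, which alter cure, and filter the extracts instead. Per cure time, allow six discs for a pilot and eight for each of three runs.

2. Extract in complete medium for 72 hours at 37 °C and 3 cm²/mL, alongside medium without discs. At 1 mm thick, eight discs give about 5 mL, so plan volumes carefully.

3. In week 3, pilot neat extract and four twofold dilutions on 10,000 cells per well in 96-well plates. Read resazurin and LDH at 24 hours, with Triton as the lysis control. Viability below 70% counts as cytotoxic. Choose two dilutions above about 80% for the remaining assays.

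4. In weeks 4 to 7, do three independent runs in triplicate, ideally with different donors. Repeat viability and freeze 24-hour supernatants for ELISA, using IL-1 beta at 1 ng/mL as the positive control.

5. On parallel plates, measure ROS over 1 to 4 hours after loading with 10 µM DCFH-DA, and glutathione at 4 to 6 hours. Use 100 to 200 µM tert-butyl hydroperoxide as the control. Include cell-free extract wells, since resin components can fluoresce.

6. Collect RNA at 6 hours from 24-well plates at one dilution for HMOX1, NQO1, IL6, CXCL8 and two reference genes.

7. Run ELISAs and qPCR in week 8, leaving two weeks for repeats and writing. Analyse cure time against dose, counting runs as your replicates.

Use their saliva as a secondary test, since it gives you a direct link to their HPLC. Ask for the recipe, because saliva with mucin and enzymes can raise fibroblast IL-6 and IL-8 without affecting viability. First try blank saliva at 1 to 20% against medium for each readout, then use the highest percentage that stays near baseline, with a matched blank. If time slips, drop qPCR first. Save keratinocytes for the paper, and repeat the blank series then, as even salt-only saliva can strongly raise their IL-8.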